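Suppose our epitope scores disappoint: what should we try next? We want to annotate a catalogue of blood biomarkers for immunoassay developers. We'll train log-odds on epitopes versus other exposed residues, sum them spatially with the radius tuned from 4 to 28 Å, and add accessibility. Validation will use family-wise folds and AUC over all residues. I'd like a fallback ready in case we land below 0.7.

Best answer: Many would blame too small a neighbourhood, but your search already covers the wide radii that work well. Notice instead that your training groups are matched on something that your validation groups aren't. Matching suppresses every difference that travels with the matched property, including helpful ones.

By comparing surface with surface, you suppress the difference in composition between a protein's exterior and its core, which supplies much of an all-residue AUC. Your accessibility term looks as though it should cover this, but in practice it falls short. You could end up blaming the training structures for a loss caused by the table.

Your first move should be to return buried residues to the background. Recount with residues within 4 Å of the antibody as epitope and all others as background. Retune the radius and accessibility weight on the same folds, compare AUCs paired by family, and use the unfiltered table unless the original beats it.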